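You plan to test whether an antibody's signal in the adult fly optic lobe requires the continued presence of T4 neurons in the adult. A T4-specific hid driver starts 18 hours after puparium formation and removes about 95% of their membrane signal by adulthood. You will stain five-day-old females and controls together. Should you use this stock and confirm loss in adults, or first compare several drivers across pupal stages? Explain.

Model answer. Killing unrelated cells is the usual concern, but this driver is specific.

The plan relies on an endpoint check, which misleads when targets persist and function during an earlier period of interest. Hid can take days to remove pupal neurons, leaving about half their membrane signal after 50 hours. A dendrite growth experiment could therefore understate their influence, and would need a driver selected by loss during growth.

Here the period of interest is adulthood itself, when the cells are largely gone. The speed of their departure matters little. Use the existing stock, confirm loss in the five-day-old brains, and compare antibody staining with controls. No pupal series is needed.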